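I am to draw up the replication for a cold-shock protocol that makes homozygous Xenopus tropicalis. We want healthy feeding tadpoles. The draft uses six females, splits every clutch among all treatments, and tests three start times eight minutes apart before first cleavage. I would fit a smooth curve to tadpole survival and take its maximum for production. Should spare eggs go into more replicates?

Differences between mothers would be the standard objection, but splitting each clutch covers that. What bothers me is drawing a curve across intervals that may hold whole stages of the cell cycle. If tolerance changes with stage, a narrow peak can fall between samples, and replication won't recover it. I could get a precise estimate of a mediocre time, and underrate the method.

Heat-shocked zebrafish have such a peak. Their health depends on the stage heated and can't be deduced from doubling. It is best in roughly two minutes between pronuclear fusion and prophase, about 18 minutes at 28 °C, which shocks at 13 and 22 skip. The cause is unknown, so for chilled frog eggs I have only a reason to look.

The spare eggs will go into more start times. I will locate fusion in fixed, untreated eggs, shock at two-minute steps around it, and retain the original three times. Then I will compare healthy, confirmed diploid tadpoles per treated egg, without interpolating.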